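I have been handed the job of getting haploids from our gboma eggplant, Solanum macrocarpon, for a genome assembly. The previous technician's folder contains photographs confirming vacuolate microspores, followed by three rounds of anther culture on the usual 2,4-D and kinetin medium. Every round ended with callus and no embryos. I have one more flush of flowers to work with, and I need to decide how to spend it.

I should test another induction medium before repeating this or giving up. In common eggplant, the medium can decide between callus and embryos even when staging is right, so more identical plates probably won't help. I'll try auxin-free, half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside beside the old recipe, with three replicates of 15 anthers on each. I'll count embryos apart from callus, looking for direct embryos within a month. I have no evidence that this carries over to gboma, so I'll expand only if embryos appear.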